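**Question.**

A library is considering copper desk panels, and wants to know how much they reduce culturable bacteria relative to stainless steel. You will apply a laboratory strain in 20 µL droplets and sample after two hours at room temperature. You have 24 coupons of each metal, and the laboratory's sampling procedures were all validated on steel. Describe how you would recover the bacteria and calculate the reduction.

**Model answer.** The procedures were validated on only one of the two classes being compared. Expectations from one class tend to be projected onto the other, even when it differs in the very property being measured. For example, ordinary mice bury many marbles, but a baseline taken from them greatly overpredicts burying by mothers with their pups.

Here, steel suggests that swabs find most of what contact plates find. Assuming this for copper would count missed cells as dead, and promise the library a larger kill than contact sampling supports.

The methods differ only about 1.3-fold on steel, but contact film typically gives 100–1,000 times more colonies on copper. Injured cells probably recover when placed straight onto gel, yet die during swabbing. Apparent efficacy can therefore shift by two or three logs.

I would assign twelve coupons of each metal to each method, matching area, medium and incubation, and plate all the copper swab liquid. Within each method, I would subtract the mean log10 copper count from the mean log10 steel count, treating reductions based on blanks as lower bounds. I would report both results, since it is unknown which better represents transfer to hands.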